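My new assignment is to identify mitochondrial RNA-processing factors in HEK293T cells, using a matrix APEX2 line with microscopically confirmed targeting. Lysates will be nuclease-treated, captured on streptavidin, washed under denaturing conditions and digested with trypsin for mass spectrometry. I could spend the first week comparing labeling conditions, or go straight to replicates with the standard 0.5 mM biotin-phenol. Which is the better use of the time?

Anyone would ask whether the enzyme is in the right compartment, and the microscopy says it is. My own hesitation is over accepting a stock concentration, since a number worked out for one target can shortchange another. That happens when APEX2 is used to tag RNA: 0.5 mM limits yield, and the answer is 5 mM biotin-aniline, because equally concentrated biotin-phenol loses specificity.

For that trouble to arise, though, the target must actually have changed. Mine hasn't. These factors work on RNA, but the RNA itself will be destroyed, and what I measure is peptides from tagged proteins. That is the very job the standard conditions were developed for.

I'll go straight to replicates, with 0.5 mM biotin-phenol for 30 minutes, 1 mM peroxide for one minute, and the usual quench and negative controls.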